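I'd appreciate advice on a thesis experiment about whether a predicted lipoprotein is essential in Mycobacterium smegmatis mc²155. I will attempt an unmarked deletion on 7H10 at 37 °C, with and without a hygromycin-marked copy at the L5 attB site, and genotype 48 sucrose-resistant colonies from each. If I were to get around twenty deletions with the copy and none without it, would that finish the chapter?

You would need one more experiment. Those numbers would validate your construct, but a dispensable gene can give the same pattern. In your own strain, pdtaS does, and its deletion survives withdrawal of the attB copy.

Choose one of your deletion clones and establish that attB holds its sole intact lipoprotein gene. Split a batch of competent cells. Electroporate one half with 1 µg of an empty kanamycin-marked L5 vector, and the other with 1 µg of the same vector containing the gene, as a control for replacement.

Plate on 7H10 with kanamycin and no hygromycin, so that the resident vector can be lost. Keep the plates for late colonies. Identify hygromycin-sensitive clones, and confirm the absence of the gene in candidate nulls by PCR and Southern blot. Tabulate verified swaps per microgram beside your original counts.

Two failed transformations call for troubleshooting or regulated depletion, and very scarce nulls call for sequencing to look for suppressors. If replacement works only with the gene present, write the chapter in support of essentiality. If the yields match, write that the gene is dispensable on 7H10 and measure the mutant's growth.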